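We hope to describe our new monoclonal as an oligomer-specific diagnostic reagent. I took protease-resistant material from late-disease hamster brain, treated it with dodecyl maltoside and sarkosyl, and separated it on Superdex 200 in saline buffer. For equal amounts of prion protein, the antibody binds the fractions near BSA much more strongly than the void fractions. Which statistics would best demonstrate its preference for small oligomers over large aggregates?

Late fractions can contain large prions that apparently stuck to the column until micelles released them. Micelles can dominate light scattering too, so neither measurement establishes oligomer specificity.

Before any statistics, sediment the load and both pools through velocity gradients beside monomer and size standards, matching sample density to the top and including a gradient with detergent. Small oligomers stay high. They can predominate in early infection or after in vitro amplification, but expect mostly hundreds of kilodaltons to megadaltons here. Labs' results vary, so check yours. Meanwhile, report binding by elution volume only.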